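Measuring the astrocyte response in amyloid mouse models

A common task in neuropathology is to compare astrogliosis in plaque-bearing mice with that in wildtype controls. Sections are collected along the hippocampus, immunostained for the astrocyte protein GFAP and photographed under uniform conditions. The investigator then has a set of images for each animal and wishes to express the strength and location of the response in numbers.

Two measurements are needed, and both should be reported by subregion. Total coverage counts all GFAP-positive area, whereas clustered coverage counts only large connected patches. They can disagree because astrocytes form GFAP-rich clusters at plaques but may lose the protein in the intervening tissue. Averaged over the hippocampus, a brain with unmistakable focal gliosis can thus appear less stained than a healthy one. A single layer can also gain coverage while the field containing it loses coverage.

1. Select seven or eight anatomically matched sections per animal. Delineate the entire hippocampus, the dentate gyrus, the cornu ammonis and its stratum lacunosum-moleculare.
2. Convert calibrated 8-bit images to binary masks with a single threshold, and record each region's positive area.
3. Apply ImageJ's Analyze Particles to these same masks. Enter 1400–Infinity µm² for size, leave circularity unrestricted, and choose Masks under Show. Do not use watershed, which fragments clusters, or hole filling, which inflates them.
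4. Record the area remaining within each outline.
5. For each animal and region, add up the areas across sections. Divide summed positive area by summed region area for total coverage, and summed remaining area by summed region area for clustered coverage. Multiply both by 100.
6. Test both for a genotype effect, taking account of litter and the number of comparisons.

The size limit is a starting value for 40 µm sections at 10×. Settle it beforehand on pilot images, where most isolated cells should disappear and visible clusters should remain. Wildtype values need not reach zero, but extensive surviving networks call for a revised threshold or limit.

A rise in clustered coverage without a rise in the total points to focal astrogliosis. An amyloid co-stain establishes whether the clusters surround plaques. The filter probably offers little when gliosis is diffuse or plaques have yet to form.

Reduced totals rest on limited evidence, and increases are more commonly reported. Assume neither direction, examine mask overlays, and confirm that small changes in settings leave the conclusion intact.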